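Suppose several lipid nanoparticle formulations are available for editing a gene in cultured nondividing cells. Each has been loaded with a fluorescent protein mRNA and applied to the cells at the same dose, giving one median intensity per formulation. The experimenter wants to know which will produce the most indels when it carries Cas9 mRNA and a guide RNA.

Most people would take the brightest, expecting saturation at worst to narrow its lead. Consider what that assumes.

Let G be a formulation's fluorescence and C the active Cas9–guide complex it supplies. Define k = C/G. If editing follows a common rising, saturating curve f, then E = f(kG). Since f preserves order, formulation A beats B only when

G_A/G_B > k_B/k_A.

Choosing by brightness therefore assumes that k varies little. But G arises from one short transcript, whereas C requires a long transcript and a small guide in one cell. Particles may package, protect or release these differently. Whatever the cause, a severalfold brightness advantage can accompany less than half the editing. Correcting for saturation cannot help, because f has dropped out of the inequality. With k unknown, E must be measured.

1. Let fluorescence establish only delivery and signs of toxicity. Retain small amounts of varied candidates, including dim ones.
2. Package Cas9 mRNA and the same chemically modified guide at 1:1 by mass. Start with 125 ng total RNA per 20,000 cells in 100 µL, in at least three wells each. Add a lower dose, since the plateau of f hides differences.
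3. Sequence at about two weeks, allowing indels to accumulate.
4. Calculate R = (mean indel fraction for A)/(mean indel fraction for B) at matched dose and time, and read it alongside viability.
5. Repeat with fresh particles and a new differentiation before ordering in bulk. If R differs from 1 by no more than batch variation, let toxicity and cost decide.
6. Retest any new cargo, since k may change. Added siRNA needs both a nontargeting control and a Cas9-plus-guide-only control at equal total RNA.

Evidence for reversal is narrow and gives neither its frequency nor a usable k. Only an existing comparison with equivalent editing cargo in your cell type replaces this measurement.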